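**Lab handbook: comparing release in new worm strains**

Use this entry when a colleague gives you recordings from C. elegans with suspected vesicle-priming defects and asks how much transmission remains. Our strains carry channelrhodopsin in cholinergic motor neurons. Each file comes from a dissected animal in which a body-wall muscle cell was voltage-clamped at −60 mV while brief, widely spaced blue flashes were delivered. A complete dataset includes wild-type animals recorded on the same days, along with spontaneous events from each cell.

1. **Confirm what was recorded.** In pooled muscle calcium imaging, priming mutants can show normal peaks, probably because excitable muscle makes up for weak input. Such experiments call for two minutes of stimulation and a measure of decline relative to the peak. These files contain synaptic currents at a clamped voltage, so muscle firing cannot boost the signal. Use the ordinary amplitude comparison.

2. **Apply the same quality limits to all strains.** Exclude cells with unstable leak or series resistance, because poor clamp distorts current size.

3. **Measure the first evoked response.** Subtract the preflash baseline, then take peak current and integrated charge. Leave the values unscaled, because reduced release appears directly as a smaller response.

4. **Examine spontaneous event sizes.** Smaller events can indicate less transmitter per vesicle or fewer receptors. Normal-sized events with a reduced evoked current point to fewer vesicles being released.

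5. **Report mutant amplitude as a percentage of wild type.** Give a confidence interval and count each animal once, since repeated flashes on one cell are not independent replicates.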